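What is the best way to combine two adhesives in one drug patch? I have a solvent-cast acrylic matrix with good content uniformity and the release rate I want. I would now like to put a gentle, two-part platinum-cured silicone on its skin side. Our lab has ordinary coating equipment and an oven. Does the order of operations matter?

Most people cure the silicone separately and laminate it, but that bond is weak, and removal can leave silicone on the skin. Instead, spread the freshly mixed liquid directly over the acrylic so it can anchor, then heat at 80 °C for 20 minutes. To avoid undercuring, first dry the matrix below 1% residual solvent, and apply 15–20 mg/cm², since 10 is borderline. Evidence across materials is thin, so check that your samples peel cleanly and retain their drug content and release.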